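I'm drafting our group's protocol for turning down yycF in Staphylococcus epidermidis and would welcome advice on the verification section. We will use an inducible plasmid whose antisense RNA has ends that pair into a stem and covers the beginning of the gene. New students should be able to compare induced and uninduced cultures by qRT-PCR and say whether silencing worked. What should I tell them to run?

Most people would begin with two downstream primers, to stay clear of the antisense. That can fail a working strain, since yycF signal there may scarcely shift while signal at the binding site sinks to around a hundredth.

Have students anchor one primer in the covered region and its partner fully outside. This main pair picks up the drop, and the construct, lacking the outer site, cannot amplify exponentially. They should verify that pure plasmid gives no product and that inducing empty-vector cells changes nothing.

Another lab's result may not match yours, so require a downstream pair too, plus one for every later gene in the operon. Collect an early and a late sample, as the effect can dwindle over hours. For each pair, report 2^(−ΔΔCt), where ΔΔCt is the change in target-minus-reference Ct on induction, and call it signal remaining.

Next, have them test both yycF pairs on an even mixture of induced and uninduced RNA, prepared before reverse transcription. Falling well short of the linear average indicates interference, which can inflate knockdown.

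Make the boundary pair the protocol's main readout, and require protein or activity measurements whenever interference appears or both signals stay level.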